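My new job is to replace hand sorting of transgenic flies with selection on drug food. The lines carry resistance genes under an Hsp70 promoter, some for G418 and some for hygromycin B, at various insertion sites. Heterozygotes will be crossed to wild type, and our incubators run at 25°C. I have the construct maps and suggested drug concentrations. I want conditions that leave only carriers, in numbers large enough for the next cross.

I cannot treat these lines as interchangeable. Leaky Hsp70 expression can be enough for G418 yet leave hph carriers unprotected, and insertion site matters too. If I only lowered the dose when carriers died, I could let non-carriers through.

So I need to settle induction and dose together. For each line, I will put the cross and matched non-carriers on a dose series including vehicle, with and without heat, using four vials per condition. Heated vials will sit three-quarters submerged in a 37°C bath for 30 minutes, first at 24 hours after setup and again on days 3, 5 and 7. Then I will remove the parents and count adults through day 21.

I will divide each drug count by the vehicle count from the same heat treatment. I want the lowest dose that kills every non-carrier while the cross stays near 50%, with survivors confirmed by PCR.

I am budgeting for heat shocks in the hph lines. That expectation rests on one cassette at one site, so my unheated vials will show whether ours need them.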